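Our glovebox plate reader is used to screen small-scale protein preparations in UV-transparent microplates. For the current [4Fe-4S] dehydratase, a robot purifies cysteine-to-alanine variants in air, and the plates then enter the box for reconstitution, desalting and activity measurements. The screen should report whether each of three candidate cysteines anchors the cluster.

1. Read plates before reconstitution, with air exposure matched, because reloading can conceal weak binding. Divide each well's blank-corrected A410/A280 by the wild-type ratio.
2. Read again after desalting, then assay equal protein amounts. True ligand singles can look normal and remain roughly two-thirds active, so retain them as candidates.
3. Include every double and the triple, because deepening losses support ligation. Use the triple as the provisional negative well after checking its folding.
4. Pilot one plate first, because evidence for this tolerance is limited and many enzymes lack it.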